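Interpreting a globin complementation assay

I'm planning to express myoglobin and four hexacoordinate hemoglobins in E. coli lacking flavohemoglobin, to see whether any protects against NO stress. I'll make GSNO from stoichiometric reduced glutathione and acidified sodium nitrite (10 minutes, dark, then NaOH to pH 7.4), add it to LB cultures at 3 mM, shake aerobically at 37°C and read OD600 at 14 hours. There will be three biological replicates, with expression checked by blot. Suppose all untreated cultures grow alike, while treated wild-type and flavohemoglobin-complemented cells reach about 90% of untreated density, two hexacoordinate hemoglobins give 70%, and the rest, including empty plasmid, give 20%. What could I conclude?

Equal untreated growth argues against differences in expression burden, and the fall from 90% to 20% on losing flavohemoglobin, reversed by complementation, gives a wide window for measuring protection.

The GSNO is unpurified, so could residual nitrite, glutathione or salt be causing the inhibition? Stoichiometric nitrosation is fast and nearly complete, the acid is neutralized, and the added salt is small beside that in LB. More decisively, wild-type and complemented cells receive the same mixture and reach 90%, so general toxicity costs only about 10% at most. The remaining inhibition is relieved by an NO-detoxifying enzyme, which identifies it as NO-related stress. Any NO released from leftover nitrite would simply contribute to that same stress.

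Provided the replicates agree and the blots confirm expression, you could conclude that two hexacoordinate hemoglobins substantially protect E. coli against GSNO-derived NO stress, restoring roughly 70% of the growth that flavohemoglobin restores. Myoglobin and the other two give no detectable protection under these conditions.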